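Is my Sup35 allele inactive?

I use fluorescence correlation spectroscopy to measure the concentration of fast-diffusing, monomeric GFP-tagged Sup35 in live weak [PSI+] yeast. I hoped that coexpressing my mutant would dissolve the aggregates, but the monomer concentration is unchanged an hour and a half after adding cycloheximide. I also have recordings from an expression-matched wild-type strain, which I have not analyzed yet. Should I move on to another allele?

Your signal reflects release minus capture. Aggregates keep taking up monomer after translation stops, so in weak [PSI+] it normally drops, and extra disassembly may merely erase that drop. Analyze those wild-type recordings. Calculate monomer after divided by monomer before for replicate cultures, and test whether the mutant's ratio exceeds wild type's, even if it never exceeds 1. Then repeat both strains with 3 mM guanidine hydrochloride added to inhibit Hsp104. Infer enhanced release only if this also significantly lowers the mutant's ratio and restores the decline, which shows that its monomer remains capturable.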